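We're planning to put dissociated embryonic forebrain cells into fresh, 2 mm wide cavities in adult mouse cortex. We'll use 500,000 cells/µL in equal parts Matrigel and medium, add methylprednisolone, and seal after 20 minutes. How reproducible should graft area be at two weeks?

You're starting at the strong end of a recipe, and conditions that drive formation hardest often overshoot what works best. Anti-scarring polymer coats on implants can do this: grown thick, they can cause more scarring than no coat, probably through roughness.

Your heavy layer is the Matrigel. Even 1:2 can give scattered graft sizes and gaps beside the host. Your 1:1 is untested, but I suspect similar scatter, which would look like variation between mice.

I'd use one part Matrigel to four parts medium. Although that is probably thinner than firm-gel guidance allows, it holds dense cells in a cavity, and richer mixes offer no assured benefit. Wait up to 30 minutes for setting. This hasn't held everywhere, so check area and gaps against 1:3 and 1:5 first.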